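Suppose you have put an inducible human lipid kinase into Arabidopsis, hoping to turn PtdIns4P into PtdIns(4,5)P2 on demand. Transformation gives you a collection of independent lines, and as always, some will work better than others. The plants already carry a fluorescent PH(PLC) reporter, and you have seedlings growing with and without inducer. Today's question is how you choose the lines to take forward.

Most of us would head for the confocal and pick roots with brighter membranes. Yet this reporter can sit in the cytosol while the lipid rises enormously, so you could throw away excellent plants. Let biochemistry choose. For every line and its parent, radiolabel replicate induced and mock samples, separate the lipids, and quantify them. You want PtdInsP2 to rise reproducibly beyond the parent's response, both as a share of labeled phospholipid and relative to PtdInsP. For microscopic support, watch the substrate disappear: a PtdIns4P sensor should leave the plasma membrane.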